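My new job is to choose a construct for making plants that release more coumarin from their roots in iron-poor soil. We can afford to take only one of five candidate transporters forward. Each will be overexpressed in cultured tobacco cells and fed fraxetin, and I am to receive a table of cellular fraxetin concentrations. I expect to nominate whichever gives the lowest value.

That ranking could discard the exporter I need. With NtPDR3 in BY-2 cells, free fraxetin can rise even as stored glycosides shrink to about a fifth, so our candidates need checking for conjugates.

I'll request molar amounts of parent plus conjugates in both cells and medium, then divide each cellular total by the combined total. Among lines with comparable recovery, I'll shortlist the one that retains least and leaves most outside as our likeliest exporter. Before committing the budget, I'll seek independent support, such as reduced secretion when its gene is silenced.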